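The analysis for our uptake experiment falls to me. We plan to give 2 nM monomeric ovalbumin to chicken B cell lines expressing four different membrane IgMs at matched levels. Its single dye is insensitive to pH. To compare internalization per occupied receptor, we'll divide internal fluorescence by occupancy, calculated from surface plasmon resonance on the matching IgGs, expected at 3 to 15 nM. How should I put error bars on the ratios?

Quenching in acidic endosomes is the standard anxiety, but our dye is indifferent to pH. What bothers me is that numerator and denominator describe different objects. Normalizing to a surrogate pushes any mismatch between surrogate and subject into the result, where it looks like biology and escapes the error bars.

Uptake will come from cell-bound IgM, and occupancy from soluble IgG. In mouse B cells that bind insulin, such calculated occupancies can be badly off, even in their order. The evidence is slight, with no known mechanism, so for chicken cells and ovalbumin I have a reason to check and no prediction. If I underestimate one receptor's occupancy, I'll wrongly call it an unusually efficient internalizer.

Matched expression and a monomeric antigen don't guarantee that soluble affinity ranks receptors correctly, so the denominator must come from the lines themselves. I'll titrate ovalbumin from below 2 nM to saturation, with internalization blocked, in one narrow gate of Fab-stained surface immunoglobulin. After identically timed washes, I'll subtract a nonbinding line's signal and divide by the plateau. An unlabeled chase should show how quickly each receptor lets go. Then I'll normalize uptake to measured occupancy at 2 nM, and propagate the replicate errors of both cell measurements.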